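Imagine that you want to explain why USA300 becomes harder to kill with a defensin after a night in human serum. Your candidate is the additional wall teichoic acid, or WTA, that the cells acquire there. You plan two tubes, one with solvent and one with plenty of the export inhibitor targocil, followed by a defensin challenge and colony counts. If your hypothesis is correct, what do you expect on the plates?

The hasty answer is that protection must disappear, and that prediction could make you reject a correct hypothesis. After 16 hours in serum, these cells have about twice their broth level of WTA, although they have not multiplied. Even with targocil at 128 µg/ml, D-alanylated WTA stays elevated. We don't know why. Both tubes could therefore give you well-protected cells.

To test the idea, keep tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml in the serum throughout. Either prevents the rise completely. Then measure the polymer in equal cell numbers from the starting broth, untreated serum and treated serum, using an alcian blue stained gel and an enzymatic D-alanine assay. Once you see a rise in untreated serum, calculate (inhibitor − broth)/(serum − broth). You want about zero, with viable counts maintained before the challenge.

Now unchanged survival would count against the extra WTA, though it would not test the polymer already present. So change the inhibitor, confirm the block, and then read your plates.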